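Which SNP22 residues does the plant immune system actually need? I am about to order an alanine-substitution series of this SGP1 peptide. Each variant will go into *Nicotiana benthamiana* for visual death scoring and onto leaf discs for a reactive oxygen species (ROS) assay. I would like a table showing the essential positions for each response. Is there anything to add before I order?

Your unsubstituted reference is a free peptide, and free SNP22 gives ROS but no obvious death. You cannot detect loss of killing when the reference does not kill. SNP22 does kill as a His-tagged maltose-binding protein (His-MBP) fusion.

Pilot the parent peptide at 1, 10 and 50 µM, on leaves also receiving full-length SGP1 and a solvent-matched inactive peptide. Unless it kills specifically, prepare the same 22 residues as a His-MBP fusion and test 1 µM against identically purified carrier. Then build matching substitutions in both formats. Expect largely shared requirements, although T41 is essential for fusion-triggered death and dispensable for peptide-triggered ROS. Confirm important positions in full-length SGP1, since your two columns will differ in format as well as response.

Why does the carrier make a difference? So far there are only guesses, including altered folding or stability, or a higher effective dose being needed for death. Your plan does not depend on the answer.

Provided that only the fusion kills and carrier alone does nothing, fill the death column using fusions and the ROS column using peptides.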